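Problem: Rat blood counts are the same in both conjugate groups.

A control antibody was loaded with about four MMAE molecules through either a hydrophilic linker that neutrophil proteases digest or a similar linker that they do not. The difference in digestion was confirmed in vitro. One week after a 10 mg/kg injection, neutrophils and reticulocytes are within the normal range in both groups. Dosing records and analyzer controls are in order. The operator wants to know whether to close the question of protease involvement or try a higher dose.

Likely cause: The experiment may have ended too soon. Suppression in the first week appears mostly to come from hydrophobicity and nonspecific uptake, which are low with these linkers. Cleavage seems to do its harm gradually. Extend dosing to four weeks before escalating, since a larger single dose may only add nonspecific injury.

Remedy:

1. Verify that the pair shares its antibody, loading, antibody exposure and hydrophobicity. Stereoisomers make this easier. Hold fluorescently labeled samples in plasma at 37 °C for 96 hours, then compare high-molecular-weight species by size-exclusion chromatography as a measure of nonspecific binding.
2. Set up a vehicle group and two conjugate groups. Three rats each may suffice for a large effect, but five or six are safer.
3. Administer 10 mg/kg intravenously on days 1, 8, 15 and 22. This is the step that matters most, so find savings by skipping interim necropsies.
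4. Measure neutrophils and reticulocytes ahead of the day 8 and day 22 doses and on day 28 or 29. The late contrast between conjugates is the primary result. Add day 5 if brief depletion is of interest.
5. Collect sternum and femur on day 29 and score myeloid and erythroid cellularity.
6. Where possible, quantify unconjugated MMAE. A higher level with the digestible linker is an expected result of cleavage and does not mean that matching failed.

Interpretation: Early agreement followed by greater loss with the digestible linker, seen in both blood and sections, supports cumulative injury from cleavage. If the groups separate sharply at the start, reexamine binding and clearance. If both marrows are severely depleted, reduce the dose, as more hydrophobic conjugates may require.

Cautions: The schedule has little evidence behind it, and the fewest doses needed is unknown, so watch when your own groups separate. It identifies neither the protease nor its site of action, and it may not apply to other payloads or target-mediated toxicity.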